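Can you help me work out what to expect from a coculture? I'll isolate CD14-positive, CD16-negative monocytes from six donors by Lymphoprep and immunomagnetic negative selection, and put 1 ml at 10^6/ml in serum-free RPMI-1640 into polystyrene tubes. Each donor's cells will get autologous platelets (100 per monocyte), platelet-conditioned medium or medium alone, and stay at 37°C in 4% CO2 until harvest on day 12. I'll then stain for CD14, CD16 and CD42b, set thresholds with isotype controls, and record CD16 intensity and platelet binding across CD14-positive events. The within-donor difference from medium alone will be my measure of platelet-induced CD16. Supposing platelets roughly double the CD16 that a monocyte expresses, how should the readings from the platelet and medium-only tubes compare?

You should not expect a clean twofold difference. By day 12, most monocytes in the medium-only tubes will probably be dead or dying, so those tubes will not give you a usable baseline.

Monocytes need survival signals, normally supplied by serum, M-CSF or an activating stimulus. In plain serum-free RPMI, many undergo apoptosis within the first few days, and you plan twelve days with no feeding. Platelets provide growth factors and contact signals that support survival, and conditioned medium may do so in part. The loss will therefore be unequal between arms, and pairing within donors will not cancel it. You would be comparing surviving, probably macrophage-like cells in the platelet tubes with dying cells and a few selected survivors in the controls.

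Your staining panel cannot reliably separate these. Dying monocytes lose CD14, so many will leave the gate, while those remaining can lose CD16, become more autofluorescent and bind antibody nonspecifically. Isotype thresholds cannot restore the missing population. The platelet tubes will probably yield many more intact CD14-positive events and may well read higher for CD16, but the ratio could land well above or below two even if the true effect is exactly a doubling.

I would harvest at 24 to 48 hours, which is long enough for CD16 induction, and include a day-zero sample. Add a viability dye, annexin V and counting beads, then compare CD16 on live single monocytes after checking that recovery is similar across arms. If day 12 matters to your question, give every arm the same serum or M-CSF and feed regularly, bearing in mind that these raise baseline CD16 themselves.

With comparably healthy cells in both tubes, a true doubling should appear as roughly twice the background-subtracted CD16 intensity.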